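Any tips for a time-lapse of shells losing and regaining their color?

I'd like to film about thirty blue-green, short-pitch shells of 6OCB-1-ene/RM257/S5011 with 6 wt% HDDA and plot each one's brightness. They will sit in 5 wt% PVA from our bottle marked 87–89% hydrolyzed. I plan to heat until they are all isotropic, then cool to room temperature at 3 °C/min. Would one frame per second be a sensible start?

Each brightness trace comes from a helix that reflects light, disappears at clearing, and forms again on cooling. In your PVA, the traces will end at that last step, because these shells burst within seconds of returning from isotropic. No frame rate fixes that. In 98% or 99+% hydrolyzed PVA they remain intact, so you can film the color returning, though with an irregular texture and little or no focal conic pattern near clearing. Make both aqueous phases with 5 wt% of at least 98% hydrolyzed PVA, dissolved hot, and start at one frame per second.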